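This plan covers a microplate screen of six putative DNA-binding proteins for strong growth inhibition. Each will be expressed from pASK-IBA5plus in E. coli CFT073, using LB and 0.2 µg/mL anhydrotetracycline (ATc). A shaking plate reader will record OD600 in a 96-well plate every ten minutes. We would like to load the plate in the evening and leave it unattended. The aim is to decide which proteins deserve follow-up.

A growth curve from an induced culture reflects the vector and inducer as well as the expressed protein. In CFT073 in LB, 0.2 µg/mL ATc supplied at inoculation slows cells with empty pASK-IBA5plus, while having no significant effect on cells without a plasmid. Dosing the wells at loading could thus make all six candidates look inhibitory beside their uninduced wells. Scoring them against a slowed empty vector might instead obscure a true hit, although this has not been demonstrated.

ATc supplied at OD600 0.5 causes no detectable vector slowdown in this host and medium, and still exposes a strong inhibitor. The run will therefore include an attended dosing step.

1. We will prepare three independent cultures of each of eight strains: the six constructs, the empty vector and plasmid-free cells. Each culture will seed two inducer-free wells, making 48 wells plus medium blanks.
2. We will calibrate the reader against a cuvette at our working volume, because raw well readings depend on the depth of liquid.
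3. When a pair of wells reaches the cuvette equivalent of OD600 0.5, one will receive ATc to 0.2 µg/mL and the other an equal volume of solvent. The plate can be left once every pair has been dosed.
4. Curves will be blank-corrected and aligned to the moment of addition.
5. Before scoring candidates, we will verify that the empty-vector traces with and without ATc lie together under our plate conditions. A plate that fails this check will not be scored.
6. Each construct's rise in OD600 after induction will be compared with that of the empty vector induced at the same density.

Because few doublings remain after dosing, a negative result will not exclude weak or delayed inhibition. We will advance the proteins that halt or clearly reduce growth relative to the induced empty vector in all three cultures.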